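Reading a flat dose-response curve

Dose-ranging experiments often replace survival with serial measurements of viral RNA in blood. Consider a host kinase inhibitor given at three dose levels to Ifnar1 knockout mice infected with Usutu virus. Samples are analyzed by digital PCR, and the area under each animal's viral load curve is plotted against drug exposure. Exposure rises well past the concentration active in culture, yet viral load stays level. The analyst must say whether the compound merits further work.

Flat curves like this arise either because a compound is ineffective or because the animal lacks something it needs. These mice cannot respond to type I interferon, on which a host-directed drug may depend whatever its nominal target. Neither higher doses nor more precise PCR can restore that pathway.

Before judging the inhibitor, test it against vehicle in marrow-derived macrophages from the knockout strain and from wild-type mice, using matched conditions and nontoxic concentrations. Measure infectious virus as well as RNA, and verify adequate replication in wild-type cells. Compute log10(vehicle titer / treated titer) for each genotype, then test the genotype-by-treatment interaction.

Inhibition restricted to wild-type cells leaves the flat curve inconclusive. Inhibition in both supports the negative reading, while inhibition in neither points to a cell-type-specific effect. Because published support for this explanation is limited, confirm any genotype difference by receptor blockade or with background-matched animals. An inconclusive compound needs testing in an interferon-competent system before it can move forward.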